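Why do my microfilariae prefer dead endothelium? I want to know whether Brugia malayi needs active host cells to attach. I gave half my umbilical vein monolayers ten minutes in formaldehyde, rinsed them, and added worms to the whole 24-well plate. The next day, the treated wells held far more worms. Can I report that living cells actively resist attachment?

That report would mistake a possible surface change for lost activity. Aldehyde fixation can itself raise adherence tenfold or more, whereas unfixed, inactive cells may bind about normally. Other labs' results are mixed, so check both treatments yourself. Give unfixed monolayers the lowest inactivating dose of sodium azide for two hours at 37°C, then wash five times with warm phosphate-buffered saline. Verify inactivity and confluence after washing and at 24 hours, and confirm worm motility. Compare these wells with live ones to answer your question, treating fixation as a separate surface modification.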